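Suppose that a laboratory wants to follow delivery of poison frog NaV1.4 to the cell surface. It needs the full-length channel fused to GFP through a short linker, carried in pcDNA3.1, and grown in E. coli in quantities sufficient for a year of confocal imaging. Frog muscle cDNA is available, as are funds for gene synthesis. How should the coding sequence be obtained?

Begin with the demand that bacteria maintain a long foreign gene over many generations. Where such a gene burdens its host, deletion mutants probably take over by growing faster. Recoding aimed at protein yield offers no assurance, since the burdensome features may survive it.

In this case a damaged plasmid might give no fluorescence. Worse, an in-frame deletion might give a fluorescent fragment that stays inside the cell, suggesting wrongly that the frog channel traffics poorly.

Both the native gene and a conventionally optimized one are liable to rearrange. The approach that works for poison frog NaV1.4, although the evidence is narrow, is synthesis for maximum nucleotide divergence. First sequence PCR products directly from the cDNA, so that the reference has never been through bacteria. Replace each codon with its most dissimilar synonym, and edit out new repeats and promoter-like motifs. Divide matching bases by coding length, and choose the lowest-scoring practical design that encodes the identical protein. Have it made without automatic optimization, confirm that the fusion survives regrowth, and fully sequence every batch intended for imaging.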